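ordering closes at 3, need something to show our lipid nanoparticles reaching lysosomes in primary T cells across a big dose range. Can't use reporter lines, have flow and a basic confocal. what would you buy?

I'd buy DiD to label the particles and LysoTracker Green, using flow for uptake across all doses and live confocal for colocalisation at three.

- Add DiD at about 0.2 mol% of lipid during formulation, and remove free dye.
- Use LysoTracker Green at 50 nM for 30 minutes.
- Get poly-D-lysine glass-bottom chambers to hold the cells still, plus a violet viability dye.
- Add ApoE3, around 1 µg/mL, if you use ionisable particles in serum-free medium.

If you need to fix, choose Cy5-labelled cargo and a LAMP1 antibody, since permeabilisation can extract DiD. That antibody is worth adding anyway, as LysoTracker also stains other acidic compartments. Flow alone won't establish lysosomal delivery, and you'll want a 4°C control to estimate surface binding.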